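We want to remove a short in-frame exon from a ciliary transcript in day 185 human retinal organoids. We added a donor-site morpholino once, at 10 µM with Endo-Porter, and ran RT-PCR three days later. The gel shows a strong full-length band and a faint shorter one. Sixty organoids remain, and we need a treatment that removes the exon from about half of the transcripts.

The gel reports percent skipping, 100 × skipped / (skipped + full-length), across old and new RNA. A morpholino redirects only new splicing. If it redirects a fraction f and both isoforms decay at rate k, the skipped fraction S follows dS/dt = k(f − S). Therefore S lags behind f.

Cell division dilutes the oligo and lowers f, but mature photoreceptors do not divide. Slow penetration and endosomal escape may even keep raising f. This explanation is untested, but it implies that day three can badly underestimate the eventual effect.

You can raise S through time, repeated dosing or concentration. Toxicity climbs from about 25 µM, so try concentration last.

1. Keep 10 µM, checking lactate dehydrogenase release.
2. Compare one dose with four weekly doses, recording medium changes.
3. Harvest weekly for at least four weeks, alongside age-matched organoids given control oligo.

By week four, expect roughly a third skipped after one dose and over half with weekly dosing, which suits your goal. These estimates rest on little evidence, so check your own curve and extend it if it is still rising.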